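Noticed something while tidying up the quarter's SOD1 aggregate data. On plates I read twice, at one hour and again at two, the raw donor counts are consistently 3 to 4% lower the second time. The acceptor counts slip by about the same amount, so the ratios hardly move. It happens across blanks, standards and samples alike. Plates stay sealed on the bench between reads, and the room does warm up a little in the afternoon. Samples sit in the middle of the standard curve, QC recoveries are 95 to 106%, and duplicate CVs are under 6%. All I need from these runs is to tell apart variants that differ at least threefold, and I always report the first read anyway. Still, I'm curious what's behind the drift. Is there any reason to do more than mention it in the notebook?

No, a line in the notebook is enough. A 3 to 4% drop that affects both channels equally cancels in the ratio, which is why the assay is read that way. Your recoveries and CVs are good, you always report the first read, and the drift is tiny beside a threefold difference.

Since the blanks fall too, the cause lies in the fluorescence or its measurement, and there is no sign that the SOD1 aggregates are changing. These are the likely contributors, in order:

1. The plate is warming up. Lanthanide donor emission can fall as temperature rises, and because the acceptor gets its energy from the donor, it follows along. This best fits your afternoon warming.

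2. The reader is drifting slightly. Lamp output and detector sensitivity can shift as the instrument warms, which would lower the counts across the whole plate.

3. The donor is losing a little brightness. Time in dilute solution or exposure to light could contribute, although these labels are generally stable and one earlier read should bleach them very little.

If you want to satisfy your curiosity, read a finished plate twice in quick succession, then again after half an hour somewhere a few degrees cooler, keeping it dark and free of condensation. An immediate drop suggests an effect of the read itself, while recovery on cooling points to plate temperature. If neither happens, reader drift or slow donor loss is more likely. None of those outcomes would change your results, so this is entirely optional.

I would only revisit it if the ratios began to move or the QCs started trending towards their limits. For the notebook, you could write: "Raw donor and acceptor counts fall 3 to 4% between the 1 h and 2 h reads in all well types, possibly from afternoon warming. Ratios are essentially unchanged, QC recoveries are 95 to 106%, and the 1 h read is reported throughout."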